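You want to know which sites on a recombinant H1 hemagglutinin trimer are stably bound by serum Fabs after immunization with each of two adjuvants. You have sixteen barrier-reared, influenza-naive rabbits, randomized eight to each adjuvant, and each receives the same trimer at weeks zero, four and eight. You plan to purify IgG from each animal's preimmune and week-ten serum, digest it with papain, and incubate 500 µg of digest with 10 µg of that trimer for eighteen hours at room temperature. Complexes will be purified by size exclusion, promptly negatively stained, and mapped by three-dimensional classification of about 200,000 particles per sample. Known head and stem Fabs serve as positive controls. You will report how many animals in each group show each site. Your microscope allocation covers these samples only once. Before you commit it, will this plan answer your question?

Earlier influenza exposure could put antibodies on the trimer that owe nothing to either adjuvant, but these rabbits are naive, and each has a preimmune sample to reveal background binding. Randomization and a shared schedule make the groups comparable. Using the immunogen itself for mapping avoids a strain mismatch, and analyzing animals separately prevents one strong responder from standing in for its group.

Is there enough Fab? Ten micrograms of trimer contains roughly 150 picomoles of protomer, and 500 micrograms of digest supplies around seven nanomoles of Fab. A specificity making up one percent of that would be enough to occupy a substantial fraction of its sites, which 200,000 particles should reveal. Very rare specificities may escape classification, so my counts will mean detected responses. Weak binders may fall off during size exclusion, but I am asking about stable binding, and prompt staining limits further loss. The head and stem controls will show whether both regions survive preparation and can be resolved.

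The eighteen-hour incubation raises a different possibility. Some antibodies bind surfaces between hemagglutinin heads and can pry a recombinant trimer apart. If that happened extensively, the products could elute outside my collected peak or be discarded during classification, and an affected animal would appear to recognize fewer sites. My control Fabs would not reveal it. However, nothing here indicates that this trimer is fragile, and my question concerns complexes that persist on the trimer. Extensive breakup should also show in the chromatograms I will already have before using the microscope. Shortening the incubation on suspicion could cost me slowly binding Fabs.

Eight animals per group will reveal only large differences in frequency, but I intend to report counts, and the design supports that. I am reasonably confident that it answers the question as posed, so I will proceed unchanged. My one precaution is to compare each immune chromatogram with its preimmune partner before imaging, holding back any sample whose trimer has largely disappeared instead of shifting into the complex peak.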